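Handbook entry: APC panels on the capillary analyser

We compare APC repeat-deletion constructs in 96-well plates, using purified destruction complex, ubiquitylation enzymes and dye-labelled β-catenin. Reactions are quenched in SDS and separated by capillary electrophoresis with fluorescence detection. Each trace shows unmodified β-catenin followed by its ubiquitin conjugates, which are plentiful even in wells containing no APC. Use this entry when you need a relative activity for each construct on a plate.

The customary setup runs every enzyme at full activity to get large product peaks. However, concentrated AXIN1-kinase complex then modifies so much substrate by itself that APC has little left to add. If wells without APC reach half conversion, no construct can exceed twofold stimulation, however precise the detector is.

1. Prepare wells with 1 µM phosphatase-treated labelled β-catenin, 150 nM AXIN1-GSK3β-CK1α, 100 nM neddylated SCF-βTrCP, E1, UBCH5, ubiquitin, and 200 nM APC or buffer. Dephosphorylated substrate makes the signal depend on the step APC accelerates.

2. **Partially inhibit GSK3 in every comparison well.** Add about 5 µM CHIR-99021, start with 5 mM ATP, and quench at 30 minutes. Conversion drops further without APC than with it, which can open the window to around sixfold.

3. Before filling a whole plate, test wild type and buffer at 0 to 20 µM inhibitor, with equal DMSO, for 15, 30 and 60 minutes. The suggested dose has limited support and needs checking on this setup.

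4. Calculate f as the area of conjugates beyond the di-ubiquitylated peak divided by total β-catenin area. Include short chains, because APC modifies more molecules while shortening their chains. A ubiquitin label would also report free chains and modified APC.

5. Adopt the condition with the highest f(wild type)/f(buffer) that leaves a measurable buffer signal and unused substrate. Retitrate if ATP or kinase levels change, because the inhibitor competes with ATP.

6. Run three independent plates and report [f(construct) − f(buffer)]/[f(wild type) − f(buffer)], which isolates APC's contribution. Group similar values into tiers.

7. Use kinase-dead GSK3β for negative wells, since low-micromolar inhibitor does not stop the reaction.

8. Confirm the order at 60 minutes and immunoblot the phosphodegron to verify that phosphorylation tracks the traces. Defects that require other cellular factors will still need a cell assay.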